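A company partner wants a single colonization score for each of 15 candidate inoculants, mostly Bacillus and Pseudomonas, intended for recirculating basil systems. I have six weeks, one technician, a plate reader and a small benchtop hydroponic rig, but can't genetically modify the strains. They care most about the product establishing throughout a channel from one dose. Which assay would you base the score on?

I'd base the score on viable counts from basil roots along a recirculating channel after one dose. That directly tests spread and persistence, whereas plate-reader biofilm assays predict root colonization unreliably.

1. Use week one to raise basil, calibrate OD against CFU, and work out how to recognize each strain. Try Pseudomonas-selective agar and natural antibiotic resistances, and confirm representative colonies by strain-specific PCR or rep-PCR fingerprinting. Keep sowing weekly.
2. Build 16 simple loops from short gutters, each with its own reservoir and aquarium pump, since strains can't share water. This gives you one per candidate and an uninoculated control. Use week two to pilot recovery and cleaning.
3. Run three independent seven-day rounds in weeks three to five, reassigning strains to loops and staggering harvests. Use the partner's nutrient solution, substrate and temperature, with about six plants per channel.
4. Dose once at the inlet to give 10^6 CFU/mL of system volume, or the intended label rate. Use the intended formulation where possible, especially for Bacillus spores.
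5. Harvest inlet, middle and outlet roots, rinse identically with two slow dips, weigh, homogenize and spot-plate dilutions. That makes 48 root samples per round, which one technician can manage. Plate the reservoirs too, to distinguish circulating cells from attached ones. Photograph spare roots before and after rinsing, because clumping Bacillus can lose much of its biofilm there and score too low.
6. Score each strain as log10 CFU per gram at its worst position, averaged over the three runs, so heavy inlet colonization can't hide poor coverage. Report the range and detection limit, flag scores as minimums where rinsing strips much biofilm, and treat gaps under about half a log as ties. Week six is for repeats and reporting.

If extra loops aren't possible, score all 15 by day-seven root counts in separate aerated jars, each containing one inoculated seedling and two untreated recipients. Count the recipients, since a strain with ordinary counts on the first root may still spread best, possibly through shed clumps. Run this test on any flagged strains before rejecting them, even if you have loops. Confirm the best two or three in your rig, labelling the jar scores as a proxy. Strain-specific qPCR is better if background microbes overwhelm the plates, although it also counts dead cells.

Bacillus spores can survive cleaning and inflate counts without growing, so replace tubing between runs and also plate aliquots heated at 80°C for 15 minutes.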